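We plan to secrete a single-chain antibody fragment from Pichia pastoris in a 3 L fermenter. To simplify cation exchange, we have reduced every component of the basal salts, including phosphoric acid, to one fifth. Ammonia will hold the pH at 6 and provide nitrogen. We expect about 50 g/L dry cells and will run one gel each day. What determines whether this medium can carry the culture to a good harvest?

Starting ammonium comes from neutralizing the acid, so in mM it is about 1.1 × phosphoric acid − KOH. Here, 1.1 × 78 − 14 gives roughly 70 mM, enough for only 12 g/L dry cells. The controller follows acidity and need not maintain that reserve. In such medium, proteolysis can erase all the product between daily gels. Since that loss is permanent, add about 5 g/L ammonium chloride before setting the pH and inoculating. Starvation is an unproven explanation, so check ammonium and reducing gels every few hours in your pilot.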